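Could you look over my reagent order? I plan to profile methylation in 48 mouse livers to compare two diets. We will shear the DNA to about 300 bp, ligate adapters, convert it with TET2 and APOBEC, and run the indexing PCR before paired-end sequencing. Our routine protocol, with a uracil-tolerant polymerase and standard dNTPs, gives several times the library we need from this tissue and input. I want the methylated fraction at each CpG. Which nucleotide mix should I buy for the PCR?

Buy the standard dNTPs and run your usual protocol.

The nucleotide mix becomes a concern when you need a long product from converted DNA. Templates of about 10 kb, marked with random C-to-T patterns by TET2 and APOBEC, amplify poorly or not at all with ordinary nucleotides, but efficiently when the PCR contains 5-methyl-dCTP. That knowledge comes from a passing observation at one human region, and no benefit has been established for shorter templates.

Your inserts are about 300 bp, and your reaction already supplies more library than you can use. Although the conversion enzymes are the same, you have no long product to recover and no shortage to fix. The modified nucleotide would add expense and an unsettled question about fidelity.

Convert the adapter-ligated DNA, amplify it with your uracil-tolerant polymerase, and check library size and concentration as you normally would. At each CpG, divide the reads showing C by those showing either C or T, and compare the diets. Process all 48 livers with the mix you already use.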